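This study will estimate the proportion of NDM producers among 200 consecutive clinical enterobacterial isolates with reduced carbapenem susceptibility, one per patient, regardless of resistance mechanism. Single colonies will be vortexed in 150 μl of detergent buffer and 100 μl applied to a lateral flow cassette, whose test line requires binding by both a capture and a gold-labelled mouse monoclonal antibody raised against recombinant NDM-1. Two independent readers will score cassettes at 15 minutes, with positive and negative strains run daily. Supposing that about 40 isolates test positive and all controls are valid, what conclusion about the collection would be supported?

I picture an NDM molecule anchored in the outer membrane of a cell in the colony. It is generally made without needing induction, so it is already present when the loop arrives. Detergent frees it, and within minutes it meets the gold-labelled antibody and then the capture line. Could it deteriorate on the way? Zinc loss can destabilise it, but most of an abundant protein would have to lose its epitopes during a brief, mild extraction. I find that unlikely, and it needn't remain catalytically active.

Could VIM or IMP make the same journey and be caught? They share NDM's fold, but only about a third or less of its sequence, and would have to bind both monoclonals. Serine β-lactamases are less similar still. Shifting the estimate by five percentage points would take ten false positives, which is implausible with that double requirement. Common NDM variants, by contrast, differ by only a few residues and should be detected.

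I would conclude that about 20% of this collection produces NDM, with a 95% confidence interval of roughly 15 to 26%. That figure applies to isolates with reduced carbapenem susceptibility in this setting. It doesn't identify the NDM variant, and the other 160 or so may have other carbapenemases or resistance mechanisms.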